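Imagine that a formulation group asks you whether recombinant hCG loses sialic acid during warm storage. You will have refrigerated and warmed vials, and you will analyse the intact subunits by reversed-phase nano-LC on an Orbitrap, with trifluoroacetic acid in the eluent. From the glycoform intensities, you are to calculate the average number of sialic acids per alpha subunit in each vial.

That average is only as good as the peaks you put into it. Trifluoroacetic acid, or TFA, forms adducts that split those peaks and crowd their neighbours, and halving the acid won't remove them. On an Exactive Plus, minimum-energy All Ion Fragmentation, or AIF, lowers the adduct-to-parent ratio of abundant alpha glycoforms about tenfold.

But we don't know that AIF leaves glycoform proportions alone, and any sialic acid lost in the instrument would look like storage damage. So take one refrigerated sample and run it with no dissociation, with in-source dissociation, which doesn't always clear adducts, and with AIF. Hold the column and source constant. Compare parent signals and adduct ratios from strong glycoforms down to weak ones.

Then ask whether either mode shifts intensity towards fewer sialic acids. Peaks 291.095 daltons apart prove nothing, since natural glycoforms have that spacing. You need a change from the undissociated run.

If adducts still interfere and you can spare resolution, pair AIF with 0.05% difluoroacetic acid in place of TFA, and recheck. Choose the cleanest conditions that leave the pattern unshifted, and use them for every vial.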